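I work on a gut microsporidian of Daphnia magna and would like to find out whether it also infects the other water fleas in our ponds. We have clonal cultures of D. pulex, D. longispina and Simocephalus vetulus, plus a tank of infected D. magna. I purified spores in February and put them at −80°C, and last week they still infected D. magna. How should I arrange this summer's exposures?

Your frozen spores have been checked only in their usual host. A weakened preparation may still infect D. magna after losing the ability to infect a marginal host, which you would then wrongly leave off your list.

Use the tank as your source. Have juveniles from at least two clones per species ready, then purify, remove animals and eggs, count, and expose on the same day, without freezing. Divide the suspension equally, add a higher dose, and include D. magna and unexposed jars. Do about three rounds, each from a new purification. Examine guts when infection is normally clear in D. magna, and look again later in negative groups.

Log the spores' history with your counts. If none of 60 animals is infected, report no infection detected, with a 95% upper bound of about 3/60, or 5%, for that inoculum.

This precaution rests on slender evidence from a nematode parasite and may not apply to yours. To find out, compare one batch fresh and after storage, at matched doses, in the least susceptible clone it infects when fresh.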